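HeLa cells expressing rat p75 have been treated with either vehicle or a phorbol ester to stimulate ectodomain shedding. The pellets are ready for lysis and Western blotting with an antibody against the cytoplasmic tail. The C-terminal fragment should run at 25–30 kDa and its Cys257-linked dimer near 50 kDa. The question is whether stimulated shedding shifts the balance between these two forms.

A ratio read straight from a reductant-free blot could overstate dimerization. To see why, let the lysate contain amounts M of monomer and D of dimer, of which fractions m and d reach their proper bands. Setting aside transfer differences, the measured ratio is (D/M) × (d/m).

Without reductant, the fragment can smear and m can become small, probably through aggregation. The ratio then rises by an unknown factor, and blocking thiols does not guarantee otherwise. Strong reduction causes the opposite error by turning dimer into monomer. We therefore need enough reductant to recover monomer but too little to break the relatively resistant transmembrane bond.

Lyse cold with protease inhibitors and 10 mM iodoacetamide, then use SDS buffer with 1% β-mercaptoethanol instead of the customary 5%. Partial reduction depends on heat and time, so hold both constant.

The algebra does not supply the 1% value, which rests on one laboratory's experience. Check it against 0% and 5% in separated lanes, going lower if dimer vanishes and slightly higher if smear remains. Because m and d stay unknown, the ratios compare treatments without giving cellular proportions.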